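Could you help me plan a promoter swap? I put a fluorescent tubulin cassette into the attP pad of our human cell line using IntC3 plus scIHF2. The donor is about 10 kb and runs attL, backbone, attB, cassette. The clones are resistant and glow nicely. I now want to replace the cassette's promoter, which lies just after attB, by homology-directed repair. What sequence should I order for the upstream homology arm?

Hold the order, because that arm probably needs backbone sequence. Assuming the usual attP × attB reaction would place your cassette beside the upstream pad DNA. However, IntC3 preferentially recombines with your donor's attL and leaves the plasmid whole. Linearize your map there: upstream pad, attP, backbone, attB, cassette, attL, downstream pad. The evidence may not extend to your locus, so also draw attB insertion and backbone-free insertion, and test each clone for all three by junction PCR. Sequence both junctions and the region preceding your cassette, then copy the arm from that sequence.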